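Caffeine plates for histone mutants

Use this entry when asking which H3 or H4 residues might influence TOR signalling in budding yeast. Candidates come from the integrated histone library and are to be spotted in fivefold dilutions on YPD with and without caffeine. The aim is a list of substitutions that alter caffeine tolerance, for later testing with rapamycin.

1. Treat library scores as provisional. Marked caffeine sensitivity can vanish when an allele moves to a plasmid in another host, and we cannot yet say which result deserves more trust.
2. Integrate mutant and wild-type cassettes separately at HHT2-HHF2 in a verified haploid, then cross in the HHT1-HHF1 deletion. This matches backgrounds and eliminates plasmid copy number.
3. Spot several independent, sequenced integrants beside the control, since one clone may be odd.
4. Backcross and spot the segregants to test linkage. Advance an allele to rapamycin when its caffeine response accompanies it.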